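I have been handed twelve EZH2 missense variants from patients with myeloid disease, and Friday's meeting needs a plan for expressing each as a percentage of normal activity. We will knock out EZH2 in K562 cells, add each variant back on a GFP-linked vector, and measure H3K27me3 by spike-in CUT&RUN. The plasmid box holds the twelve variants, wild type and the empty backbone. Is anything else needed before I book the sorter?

First I need to clone catalytically dead EZH2, because cells rescued with it will define 0%. Y731F should serve, once I have checked our isoform's numbering.

The backbone is tempting as a blank, but EZH1 protein can rise after EZH2 knockout and drop again when EZH2 returns, active or not. Backbone cells would then carry compensating methylation that my variant cells lack. Subtracting it would shortchange every impaired variant that assembles normally, especially the weakest.

I will run all arms together with a control guide, sort for matched, near-endogenous expression, and sum normalized signal, S, over fixed target regions. Within each replicate, activity is 100 × (S_variant − S_dead)/(S_WT − S_dead). Wild type should resemble the control-guide cells.

Every construct needs a western and a PRC2 co-immunoprecipitation. A variant failing either gets flagged and compared with backbone, since lingering EZH1 could pass for catalysis.

The EZH1 explanation is correlative and may not hold in our cells, so I will blot it throughout and score the backbone separately. If that lands at zero, either baseline will do.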